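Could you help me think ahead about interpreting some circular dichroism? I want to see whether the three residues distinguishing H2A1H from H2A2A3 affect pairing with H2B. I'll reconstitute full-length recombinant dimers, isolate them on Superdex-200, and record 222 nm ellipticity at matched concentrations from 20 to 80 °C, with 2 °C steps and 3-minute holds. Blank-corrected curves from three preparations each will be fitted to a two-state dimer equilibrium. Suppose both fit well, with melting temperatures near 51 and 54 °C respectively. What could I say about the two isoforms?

Ellipticity at 222 nm follows helix content, and H2A and H2B fold largely by pairing with each other. Loss of helix on heating is therefore coupled to dissociation, which makes a two-state dimer model appropriate and the melting temperature a relevant measure of the pair's stability. That midpoint depends on protein concentration, but you have matched it, and gel filtration removes aggregates and most unpaired histone.

The point to weigh is whether 3 °C is resolvable with 2 °C steps. It is, because the fitted midpoint draws on the whole transition, and well-behaved melts typically repeat to within roughly 0.5 to 1 °C. Your three preparations will show the actual scatter. Both dimers also share the same heating schedule, so any small thermal lag should shift them alike. A cooling scan would be needed to confirm reversibility before quoting free energies, but you can compare the midpoints without it.

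With replicates that cluster around those values and the same buffer throughout, you could say that both isoforms form cooperatively folded dimers with H2B, and that the H2A1H dimer is modestly less thermally stable than the H2A2A3 dimer, melting about 3 °C lower under your conditions. Since the proteins differ only at those three positions, the substitutions, taken together, account for that difference in the stability of the H2A–H2B pair.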